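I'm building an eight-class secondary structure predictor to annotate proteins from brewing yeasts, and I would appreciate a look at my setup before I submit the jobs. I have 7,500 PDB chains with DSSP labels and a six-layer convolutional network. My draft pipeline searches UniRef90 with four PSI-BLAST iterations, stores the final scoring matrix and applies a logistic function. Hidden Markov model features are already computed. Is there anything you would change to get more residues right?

Yes, halve the iterations and give the network both of the resulting matrices. By round 4, the profile includes remote homologs that may fold differently at individual positions, probably weakening what it says about your chain. Accuracy tends to fall round by round, so combining rounds 1 and 2 might recover roughly two points. Adding round 3 to that pair is unlikely to repay the computation.

Set `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round` and write the output through `-out_ascii_pssm`. Keep the hit limit in the thousands. Try a few chains first to see that both matrices are saved, and duplicate the first wherever the search converges early. Feed all 40 log-odds values in beside the one-hot sequence and your existing HMM features.

I would also remove the logistic function. It maps scores of 5 and 9 to almost the same value, and raw scores may be a fraction of a point better.

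These advantages have not appeared for everyone. On a subset, compare your draft, each early round alone, and the pair with either scaling. Use several seeds and bootstrap over validation chains before believing a small gap.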